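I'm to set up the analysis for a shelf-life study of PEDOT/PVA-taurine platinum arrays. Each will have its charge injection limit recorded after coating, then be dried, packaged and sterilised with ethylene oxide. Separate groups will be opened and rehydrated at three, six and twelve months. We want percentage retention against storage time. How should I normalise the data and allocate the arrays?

The only starting value on offer comes from before packaging, yet the storage clock starts afterwards. Whenever a one-off treatment falls between a reference reading and a time course, any step change that it causes gets folded into the apparent rate of decay.

Here I should expect such a step. On the modest evidence there is, drying and ethylene oxide together reduce this coating's injection limit. Dividing by fresh values would make even perfectly stable stock seem to deteriorate by three months, and we'd set too short an expiry.

I'll therefore allocate a fourth group of equal size to month zero. Straight after sterilisation and aeration, it will be fully rehydrated and pulse-tested with the original settings. Charge storage capacity won't do for this, as it may show no early change. For every array I'll average the sites and calculate the final-to-fresh ratio, counting arrays as the replicates. Then I'll divide each storage group's mean ratio by that of month zero, so that 100% means the limit of a sterilised, rehydrated array.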